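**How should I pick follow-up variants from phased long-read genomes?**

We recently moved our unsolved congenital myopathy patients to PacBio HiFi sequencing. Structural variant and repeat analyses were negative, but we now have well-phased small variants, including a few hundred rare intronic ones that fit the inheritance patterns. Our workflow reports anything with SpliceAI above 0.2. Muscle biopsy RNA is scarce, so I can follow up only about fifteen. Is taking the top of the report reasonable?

Branchpoint variants can wreck splicing while scoring little or nothing in SpliceAI, whichever sequencer called them. Dropping your threshold to 0.05 would still lose the zeros. Go back to the calls before that filter and build two extra lists by location.

For the first, annotate with BPHunter or use combined experimental and predicted maps of branchpoints 3–100 nucleotides before acceptors. Lacking a map, you can scan 15–40 nucleotides upstream for the consensus, though that shortcut is unvalidated. Retain substitutions and deletions that reach the branchpoint or its −1 or −2 position, minding gene orientation and the entire deleted interval. With BPHunter, the minimum is 3 out of 10.

Lead this list with deletions of the whole motif and changes at the branchpoint or −2, marking pyrimidine swaps at −2 down slightly. A lone branchpoint is the strongest candidate, followed by the two closest to the acceptor where an intron has no more than three. Full or relaxed consensus matches, agreement among sources and low population variation all help. Conservation can add support but should never exclude anything.

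For the second list, collect variants that make a new acceptor dinucleotide between the branchpoint and the usual acceptor. Even weak sites count, and branchpoint overlap will not find them.

Most importantly, give both lists a share of your fifteen assays, guided by segregation and phenotype, and **do not rank the pooled candidates by SpliceAI**. Keep your existing report for pseudoexons and other splice defects.

Test the workflow on published examples of each class before spending biopsy RNA. Exon skipping is the commonest outcome, but also design for retention extending hundreds of bases or across the intron.

Many candidates will splice normally, and an abnormal product does not by itself prove disease causation. Insertions are handled poorly, and distal or newly created branchpoints are not covered. Passing your controls may also flatter sensitivity, since known variants shaped the score.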